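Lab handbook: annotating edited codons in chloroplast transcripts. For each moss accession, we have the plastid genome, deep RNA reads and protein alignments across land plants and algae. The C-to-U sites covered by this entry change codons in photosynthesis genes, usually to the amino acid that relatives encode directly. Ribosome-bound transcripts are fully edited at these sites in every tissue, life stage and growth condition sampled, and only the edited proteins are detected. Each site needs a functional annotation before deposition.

1. Confirm the genomic C with DNA and RNA from the same plant, because polymorphisms and mismapped reads can imitate editing.

2. Reconstruct the ancestral residue, using edited sequences for relatives that also edit. Their DNA alone would give the wrong protein.

3. Consider whether the plant makes both proteins. When it does, restoration shows only that the edited residue was once tolerated, and the mixture could be useful. Testing that means keeping all sites, bounding how many must prefer the edited base if editability is worthless, and looking for the implied genomic substitutions. Here, translated messages are always fully edited, so there is no mixture or switch to be useful.

4. Annotate sites that recover the conserved residue as corrective, as usual. Editing delivers the same single protein that a genomic T would.

5. Record the conditions sampled, because the annotation rests on them.

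6. Do not borrow support from substitution rates in cephalopods, where labs disagree for unresolved reasons. Before citing such rates, check whether they survive changes in species sampling and in the rule for calling ancestral editing.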